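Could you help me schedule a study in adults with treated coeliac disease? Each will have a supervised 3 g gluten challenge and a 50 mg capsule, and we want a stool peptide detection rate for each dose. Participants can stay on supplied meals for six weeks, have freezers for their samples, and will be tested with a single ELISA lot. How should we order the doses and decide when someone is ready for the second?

Variation between kit lots is what most people would ask about, and your single lot removes it. The harder matter is that two exposures of very different size share one readout in one person. Wherever a large exposure clears in fits and starts, a blank sample may be only a pause, and what follows is easily charged to the next exposure. If your challenge came first, its tail could be scored as detection of 50 mg, and clinicians would overestimate how well the test catches small lapses.

In healthy adults, stool peptides from a gram dose can come back after several negative days, a week or more on, at levels like those from a fresh small dose. Retention in the gut is one possible reason. The evidence is thin, and timing may differ in coeliac disease, but I wouldn't let negative stools alone declare anyone ready.

Start with two weeks of supplied meals, a cautious but untested interval, and require negative stools as well. Give the 50 mg first. About four days suffices after that dose in healthy adults, and you have room to allow a week before the 3 g. Collect every bowel movement, homogenise it, and test at least two aliquots. To check the spacing in your patients, delay the challenge in a subgroup and sample them on the same days as the rest. They should stay negative if the gap is adequate. Attribute a positive only when it lies within one dose's excretion window, and otherwise call it indeterminate.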